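Detergent is meant to keep a membrane receptor soluble while we ask which signalling proteins it activates. But with one pair of ligands, a glutamate receptor in detergent ignores a partner that it activates in a lipid bilayer. Possibly the detergent bends it out of its working shapes.

Now take gephyrin, a scaffold at synapses. Its purified trimers form no lasting complex with a shortened form of its partner collybistin. Supply brain lipids, or use larger gephyrin assemblies, and the complex appears, probably because gephyrin must first make a contact with itself.

Both tidy preparations reject a real partner once the native setting is gone. Try that idea on a new problem.

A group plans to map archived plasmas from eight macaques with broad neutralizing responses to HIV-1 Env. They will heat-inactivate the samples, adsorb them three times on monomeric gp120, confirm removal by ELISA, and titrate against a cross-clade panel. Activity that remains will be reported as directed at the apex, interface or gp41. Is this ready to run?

Here again, failure to bind a simplified preparation is being taken at face value. Free gp120 is our receptor without its bilayer. Antibodies that need the N332 glycans as displayed on a virion could stay in solution and be given the wrong address. The ELISA won't warn you, since it uses monomer too.

With human plasmas, weak depletion cannot exclude the N332 supersite. Not every laboratory sees the problem, its cause is unproven, and in macaques we can only suspect it. So add a direct check: run all eight against single and double supersite glycan knockout pseudoviruses, and compare with adsorption animal by animal. If titers fall in four or more backgrounds, report N332 dependence, however little the beads removed.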